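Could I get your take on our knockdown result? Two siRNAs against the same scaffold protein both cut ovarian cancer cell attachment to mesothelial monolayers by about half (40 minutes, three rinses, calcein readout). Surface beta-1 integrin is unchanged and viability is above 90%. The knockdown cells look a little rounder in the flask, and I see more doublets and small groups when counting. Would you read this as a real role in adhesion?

Not quite yet. Two siRNAs agreeing makes an off-target effect less likely, but the doublets and groups could produce this result by themselves. Clusters catch more force during rinsing and hold on through only a few cells, so you could lose half the signal with each cell's adhesion unchanged. They also make counts, and therefore loading, less reliable.

The rounding does fit a real defect in spreading or adhesion strengthening, and both things could be happening. Unchanged surface beta-1 doesn't argue against that, since it says nothing about integrin activation or coupling to actin.

I'd repeat the assay with verified single cells. Harvest all groups identically, add DNase if the suspension is stringy, strain, and check under the microscope just before plating, because doublets pass through a 40 µm mesh. Read calcein before and after washing and express binding as a fraction of each well's input, which corrects for loading and labeling. Photograph the same fields before and after too, scoring singlets and clusters separately. That is the deciding comparison: if knockdown singlets are still retained half as often as control singlets, I'd believe the adhesion defect. If they bind normally, aggregation is your likelier explanation, and an hour's rotation in a low-attachment plate would test it directly.

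Alongside, plate cells on fibronectin and collagen I and measure attachment and spread area at about 15, 40 and 90 minutes, with a beta-1 blocking antibody as a reference. Catching up later suggests slow spreading, while normal matrix binding points toward something mesothelium-specific, such as CD44 and hyaluronan. If matrix binding is reduced, stain for active beta-1 with 9EG7 or 12G10, and for paxillin and actin.

If the singlet result holds, rescue with an siRNA-resistant construct would make the case convincing. Until then, you can say that knockdown reduces retention on mesothelium. Keep the clustering data either way, since ovarian cancer spreads partly as aggregates.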